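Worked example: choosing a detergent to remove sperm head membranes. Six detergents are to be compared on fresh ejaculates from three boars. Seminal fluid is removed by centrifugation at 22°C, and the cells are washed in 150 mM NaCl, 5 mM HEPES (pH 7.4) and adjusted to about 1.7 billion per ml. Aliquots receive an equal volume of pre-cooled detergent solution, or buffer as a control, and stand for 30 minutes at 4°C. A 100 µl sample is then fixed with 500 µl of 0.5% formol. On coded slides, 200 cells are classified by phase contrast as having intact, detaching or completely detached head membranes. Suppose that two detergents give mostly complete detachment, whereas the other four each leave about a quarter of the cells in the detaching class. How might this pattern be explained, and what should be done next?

Boar sperm are unusually sensitive to cold shock, and mixing them with chilled solution can damage the plasma membrane and loosen the acrosome. However, every aliquot, including the buffer control, undergoes the same cooling. If cold alone stripped most heads, it would do so in all the tubes, so it cannot explain why just two detergents give mostly complete detachment. Any help that chilling gives those two is simply part of the procedure being chosen.

The pattern therefore reflects differences in solubilising power at the concentrations used. The two effective detergents enter the bilayer and disrupt it enough to release the head membranes. The other four act more weakly or slowly, or provide too little detergent for the lipid in roughly 850 million cells per ml. Their detaching quarter is read against the buffer count for the same boar: any excess represents partial detergent action, while a matching count means that they added little. Either way, they rank below the other two.

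Take the two effective detergents forward, after confirming that the ranking holds in all three boars. Run a concentration series and a short time course at the same cell density, keeping the buffer control and coded scoring. Confirm which membranes have gone by electron microscopy, since phase contrast cannot resolve the individual layers. Then choose the mildest treatment that reliably strips the heads while preserving the components needed afterwards.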